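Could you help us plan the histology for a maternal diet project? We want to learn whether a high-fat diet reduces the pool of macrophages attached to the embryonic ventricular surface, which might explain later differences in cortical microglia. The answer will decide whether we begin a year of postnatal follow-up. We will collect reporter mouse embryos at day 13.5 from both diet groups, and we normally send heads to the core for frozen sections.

In life, most macrophages in the embryonic ventricle are stuck to its lining, with no tissue enclosing them. Frozen-section processing dislodges them. If diet alters their grip, unequal losses could create or conceal the effect on which your follow-up depends.

I would arrange the work as follows.

1. Match stages tightly, because surface density drops steeply between days 12.5 and 13.5.
2. Embed fixed brains in agarose with the ventricles intact, and prepare vibratome slices approximately 500 µm thick.
3. Above all, cover each new slice with drops of agarose before any avoidable wash or transfer. Set the gel beneath a coverslip, then remove the glass.
4. Label CD206 and ZO-1 through the gel, processing both groups together.
5. Count attached cells per area in evenly stained confocal planes away from either cut. Compare diets with the mother as the experimental unit.

This protection rests on limited evidence and is unproven for treatments that might change adhesion. Image reporter cells before and after staining in both diet groups, and confirm that they are retained before committing the year.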